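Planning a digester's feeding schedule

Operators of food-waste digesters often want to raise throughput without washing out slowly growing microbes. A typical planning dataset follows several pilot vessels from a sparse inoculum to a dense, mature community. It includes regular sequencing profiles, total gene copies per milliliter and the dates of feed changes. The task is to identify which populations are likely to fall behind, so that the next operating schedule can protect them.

The customary approach fits Lotka-Volterra equations to log-ratios and treats the lowest intercepts as the slowest growers. Its flaw is the assumption of constant load. Although load multiplies just the interaction coefficients, large variation can erase agreement with absolute fits for growth, while leaving moderate to good agreement for interactions and the strongest for perturbations.

Begin by computing V = var(N/mean N) from the totals N. When V is about 1 or greater, do not base washout decisions on relative growth.

Instead, multiply smoothed proportions by mean-scaled totals, and regress log-abundance change per unit time on preceding abundances and feed changes. Use ridge for both models, selecting each parameter class's penalty on held-out vessels. Subtract the reference taxon's absolute coefficients and correlate the two models within classes. Strong relative feed effects may still guide feed choice, but confirm absolute growth estimates with a gradual pilot increase before changing throughput.

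The threshold has only slight support, drawn from gut communities, so this comparison should be repeated for each new system.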